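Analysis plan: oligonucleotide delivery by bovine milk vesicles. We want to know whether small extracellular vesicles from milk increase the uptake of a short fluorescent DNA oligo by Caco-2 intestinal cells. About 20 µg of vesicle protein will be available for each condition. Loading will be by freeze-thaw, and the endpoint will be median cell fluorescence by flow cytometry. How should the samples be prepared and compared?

Most people would first ultracentrifuge the loaded vesicles to remove free oligo, then dose cells with the pellet. With small HepG2 vesicle preps, however, one such spin removes nearly all the oligo signal seen on capture beads, possibly through vesicle loss or release of loosely bound oligo. Milk vesicles may behave differently, but if they share the problem, dim cells could be mistaken for failed delivery.

The primary analysis will therefore use unpurified material, adapting a recipe for mesenchymal stem cell vesicles and HEK293 cells.

1. Combine 20 µg of vesicles with 1 nmol of oligo in 20 µL of Opti-MEM.
2. Perform three cycles of liquid nitrogen freezing, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm.
3. Transfer everything to 100,000 cells in a final 250 µL, giving 4 µM oligo.
4. Treat control wells with 4 µM free oligo.
5. After 4 hours, wash, fix and run flow cytometry.

The vesicle effect will be the fluorescence of the mixture wells minus that of the free-oligo wells. We will allow for a small difference, since the original recipe gives only a modest gain, mainly with 50 µg of vesicles.

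Before using any purified material, we will split a loaded prep into two 15 µg portions and spin one. Each will be captured on 4 µL of 4 µm aldehyde/sulfate latex beads, alongside an oligo-only control. We will measure oligo and CD63 intensities, diluting both portions equally until CD63 tracks vesicle amount, because the beads can saturate.

If both signals drop, vesicles are being lost or poorly captured, and we will first repeat the check with a larger prep. If only oligo drops, cargo is leaking or loosely bound, and more material may not help. If both hold, we will test the purified vesicles on cells. Until then, all delivery conclusions will rest on the whole mixture compared with matched free oligo.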